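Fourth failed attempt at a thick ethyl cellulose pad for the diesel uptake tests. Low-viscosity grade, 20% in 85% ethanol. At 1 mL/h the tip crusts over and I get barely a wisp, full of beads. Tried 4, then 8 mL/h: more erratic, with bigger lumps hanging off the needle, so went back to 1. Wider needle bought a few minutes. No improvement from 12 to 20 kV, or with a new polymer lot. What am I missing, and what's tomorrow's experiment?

I suspect you're feeding too slowly: ethanol evaporates at the tip, leaving water that precipitates the ethyl cellulose. Spinning worsens near 10 mL/h but can recover at 100 to 150, probably by outrunning that drying. Your window may differ, so screen it.

1. Tonight, dissolve 20% in 80:20 ethanol/water, both by weight.
2. In a fume hood (ethanol vapor will be substantial), spin downward from a 22 gauge needle at 15 kV, 20 cm above grounded foil.
3. Try 30, 60, 100 and 150 mL/h, continuing through erratic jetting and watching for pump stalls. The cone retracting into the needle is normal.
4. Collect on slides. Choose the fastest steady rate giving separate, bead-free fibers.

Expect up to roughly 25 g per hour of porous microfibers, fragile but good for oil uptake. Dry to constant weight before testing.

If crusting persists, try 20, 25 and 30% w/v in slower-drying 80:20 absolute ethanol/DMAc, then 60:40, at 1 mL/h and 15 cm, stacking mats for thickness. DMAc is a reproductive toxicant, so use extraction. If beads persist, switch to a 45 to 100 cP grade.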